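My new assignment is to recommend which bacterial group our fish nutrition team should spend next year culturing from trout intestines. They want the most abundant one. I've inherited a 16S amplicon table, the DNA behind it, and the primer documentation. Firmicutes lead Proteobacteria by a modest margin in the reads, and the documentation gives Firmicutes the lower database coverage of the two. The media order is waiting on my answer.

First I need qPCR on the inherited DNA for Firmicutes, Proteobacteria and total bacteria, because the whole order rests on that ranking. It would be easy to argue that Firmicutes won despite a handicap and must really be further ahead. But low coverage doesn't establish a handicap in these fish. The resident Firmicutes could amplify better than their neighbours, and their entire lead could have arisen during PCR.

Once standard curves and melts look sound, I'll express each group's copies as a fraction of the total, fish by fish, using two total-bacteria assays if possible. Read fraction divided by qPCR fraction then indicates inflation above one or depletion below one, provided the gap exceeds replicate noise.

Alongside that, I'll score the primers by simple mismatch counting and by weighted penalties, and compare both with the reads. Counting may fit better, though that is far from established.

If Firmicutes still lead, I'll recommend them. If the ranking flips, I'll ask for shotgun data before committing a year, since the qPCR primers have preferences of their own.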